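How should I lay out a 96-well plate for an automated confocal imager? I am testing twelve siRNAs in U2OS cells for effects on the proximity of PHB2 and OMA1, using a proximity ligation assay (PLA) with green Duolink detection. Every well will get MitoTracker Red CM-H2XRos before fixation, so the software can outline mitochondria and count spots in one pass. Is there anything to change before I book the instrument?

Best answer: Give each siRNA separate counting wells and localization wells. That dye can lower PLA counts, and dosing every well equally may not cancel the loss, because uptake follows membrane potential, which your knockdowns could change. Leave the counting wells and their negative controls dye-free, and calculate spots per nucleus from those alone. Stain the parallel wells to show location and measure mitochondrial content, using immunofluorescence for content if potential differs. Evidence on the loss is thin, so compare identically imaged stained and unstained wells for every siRNA before ever combining the readouts.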